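Two neighbouring slices of bird tissue can disagree about how many malaria parasites it holds. Species-specific probes may together label fewer than a genus-wide probe, possibly because folded RNA hides their targets. If each species is expressed as a fraction of their sum, the better-detected one swells and the shortfall disappears.

My other reading concerned bacteria with extreme GC content. Assemblies founded on short reads can lack entire gene clusters despite deep coverage, perhaps from biased libraries or collapsed repeats. The mechanisms differ, but each method recovers its targets unevenly and looks complete until a different one is tried.

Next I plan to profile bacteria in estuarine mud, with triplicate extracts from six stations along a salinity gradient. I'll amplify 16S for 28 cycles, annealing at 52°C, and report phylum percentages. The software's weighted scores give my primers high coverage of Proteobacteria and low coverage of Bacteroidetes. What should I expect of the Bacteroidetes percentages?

My denominator will be the sum of whatever gets detected. With such a total, a member's figure depends on how well everything else is recovered. The primers are my probes, the phyla are my parasite species, and more reads would help no more than they help those assemblies. If the mud's other residents amplify worse, or its Bacteroidetes differ from those in the database, the flagged group could read high. I might then write "at least this abundant" about an overestimate.

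In soil, a phylum with poor predicted coverage can indeed come out in excess, for reasons not established, so the prediction doesn't fix the sign of the error. For mud that is only a suspicion, and I need to test it. I'll put plain mismatch counts beside the weighted scores, since they may be the better guide. On the extracts I sequence, I'll measure total bacteria, Bacteroidetes and the dominant groups by qPCR, then divide read share by qPCR share. A ratio clearly above one deserves as much attention as one below, and any important disagreement goes to shotgun sequencing.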